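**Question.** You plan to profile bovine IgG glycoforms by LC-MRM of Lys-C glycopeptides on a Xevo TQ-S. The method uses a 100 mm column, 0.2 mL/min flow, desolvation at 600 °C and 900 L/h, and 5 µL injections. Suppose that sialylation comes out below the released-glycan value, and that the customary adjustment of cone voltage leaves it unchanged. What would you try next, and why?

**Model answer.** A delicate molecule meets intense heat before it is identified. Conditions applied for one purpose can also break other bonds, creating relatives that pass for expected compounds. For example, hot thiolate meant to strip methyl groups from a biaryl's two sulfurs can expel a sulfur altogether, giving a product easily mistaken for the intended one by NMR.

Here, gas meant to remove solvent may also remove sialic acid. Large glycoforms would read low and smaller ones high, making the antibody seem undersialylated.

A flat cone response doesn't exclude this. On this instrument, fragmentation can depend instead on desolvation temperature, gas flow and, less strongly, capillary voltage, probably because it occurs during spraying and drying. The evidence covers one backbone, so the bovine peptide needs testing.

I would inject a pure sialylated glycopeptide and measure its area P and the area D of the coeluting form lacking one sialic acid. Starting near 400 °C, 400 L/h and 3 kV, I would vary all three in a factorial design, then choose settings that minimize D/(D + P) while keeping adequate signal.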